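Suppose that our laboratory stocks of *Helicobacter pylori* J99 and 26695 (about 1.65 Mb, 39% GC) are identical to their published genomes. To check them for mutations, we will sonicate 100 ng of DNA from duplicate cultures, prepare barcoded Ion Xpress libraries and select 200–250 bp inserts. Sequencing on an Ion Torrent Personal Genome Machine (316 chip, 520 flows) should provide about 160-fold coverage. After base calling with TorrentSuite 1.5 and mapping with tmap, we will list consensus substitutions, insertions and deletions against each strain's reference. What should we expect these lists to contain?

If the stocks match their references, every entry on the lists will be an artefact, so the question is which errors survive a 160-fold consensus. Random miscalls will be outvoted at that depth. Errors that recur at the same position in many reads may not be.

The main source of those is homopolymer length. The PGM incorporates a whole run of identical bases in one flow and infers its length from the size of the pH signal. Telling six bases from seven is much harder than telling one from two, and early base callers such as TorrentSuite 1.5 tend to undercall long runs. H. pylori is rich in A and T tracts, with thousands of runs of roughly six bases or more per genome. If just a few percent of these are miscalled in most reads, you get on the order of a hundred false indels or more. Extra depth only makes a biased call look more confident, and duplicate cultures will largely share it.

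Mismapping in repeats, such as the duplicated rRNA and outer membrane protein genes, is a smaller concern. With the correct reference and reads of around 200 bases, it should mostly cause ambiguous placement and reduced usable coverage, with only occasional false substitutions.

Expect few or no substitutions but many false indels, roughly hundreds per strain depending on filtering. Most will be single-base changes in A or T homopolymers, with deletions probably predominating, and many will look like frameshifts. This is awkward because real phase variation in H. pylori also alters such tracts, so the lists alone could not separate it from error. Flag calls in or beside homopolymers, require support from both strands, and confirm any that matter by Illumina or Sanger sequencing before treating them as mutations.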